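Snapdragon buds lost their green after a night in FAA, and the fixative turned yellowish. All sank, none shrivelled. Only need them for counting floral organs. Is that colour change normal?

Yes, that's normal. The ethanol in FAA extracts chlorophyll and other pigments, leaving the buds pale and the liquid yellowish. Sinking without shrivelling suggests the fixative has penetrated well, and your counts won't be affected.

Overnight is enough for small buds, while large ones can have another day. Then rinse twice in 70% ethanol and store them in a fresh change, tightly capped, where they'll keep for months. Do the transfer in a fume hood and collect the FAA and rinses as formaldehyde waste.

Dissect under 70% ethanol against a dark background, adding a little toluidine blue if the pale organs are hard to distinguish. Look out for the tiny dorsal staminode alongside the four stamens, as it's easily missed.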